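Artificial saliva is meant to deliver product extracts to cultured mouth cells without disturbing them. Even a salts-only recipe, however, can make epithelial monolayers release much more of the inflammatory messenger IL-8. The reason is unknown.

Aged S-nitrosocysteine is meant to show what happens once this nitric oxide donor is exhausted. Instead, it can almost silence receptor signalling in brain slices, probably because its decay products are active. Each supposed blank is really another treatment.

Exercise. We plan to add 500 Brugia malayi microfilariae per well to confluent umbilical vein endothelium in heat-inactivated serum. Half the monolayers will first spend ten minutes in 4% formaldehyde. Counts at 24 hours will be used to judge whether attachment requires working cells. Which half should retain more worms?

Solution. Like the saliva and the aged stock, fixed cells are expected to do nothing, yet may change the measurement themselves. Analogy gives no direction, but in this system fixation can boost retention tenfold or more, perhaps by exposing binding sites. Working cells would then wrongly appear to repel worms. Not every laboratory agrees, so test that prediction, regarding fixation as its own surface treatment.

To answer the original question, add unfixed monolayers given a titrated dose of sodium azide for two hours at 37°C and five warm PBS washes. Establish that they remain inactive and confluent through 24 hours. Binding equivalent to that on live cells would then indicate that ongoing metabolism is unnecessary.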